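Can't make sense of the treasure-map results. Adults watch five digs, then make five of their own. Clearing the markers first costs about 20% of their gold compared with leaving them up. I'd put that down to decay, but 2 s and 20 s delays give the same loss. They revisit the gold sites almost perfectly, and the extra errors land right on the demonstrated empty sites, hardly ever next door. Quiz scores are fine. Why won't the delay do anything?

The delay probably does nothing because little is decaying. Hitting the exact empty sites suggests people remember where the digs were, even at 20 s, but don't store or use "empty". I'd consider these explanations, in order:

1. Clearing the markers leads some people to copy all five digs, perhaps treating the task as a recall test. A minority doing this, even with good quiz scores, can look like forgetting in the average.
2. The outcome isn't bound to the location. Gold gets attention, while an empty site just feels familiar and attracts a dig. Making empty outcomes equally vivid, or having people label each dig as it happens, should shrink the cost.
3. They doubt that a site stays empty, so show that in a practice round.
4. They ignore empty sites and hit them by accident. This only works if those sites are chosen about as often as comparable undug ones, so check that. Your lack of near misses argues against it.

Start with your existing data. Leaving out all-gold demos, flag people who repeat all five sites on at least half their rounds, and compare their share between conditions. If the 20% largely disappears without them, that subgroup is driving it. Report it both ways.

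Choices alone won't tell you why, so run about 30 people and, on some rounds, replace digging with a test asking whether sites were gold, empty or undug. Calling empty sites "gold" supports the second, correctly saying "empty" supports the first or third, and "undug" supports the fourth. Ask what they were trying to do, too.

If that's ambiguous, clear only the outcomes and leave neutral markers at the dug sites. I'd then vary the number of digs, say three, five and eight, instead of adding delays.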